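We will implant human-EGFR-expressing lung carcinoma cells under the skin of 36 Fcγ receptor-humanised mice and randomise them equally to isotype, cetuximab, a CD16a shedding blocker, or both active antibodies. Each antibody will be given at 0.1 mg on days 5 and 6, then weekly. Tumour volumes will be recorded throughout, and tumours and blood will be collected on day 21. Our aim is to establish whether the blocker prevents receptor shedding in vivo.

The primary endpoint will be CD16a on blood NK cells. Tumour NK cells and macrophages will be described separately, and low values there will not count as blocker failure. Their CD16a can drop under a combination that restrains tumour growth, probably because cleavage is only one of several processes controlling it in that tissue.

After red cell lysis, anticoagulated samples will be stained cold without delay, using a clone verified not to compete with the blocker. NK cells will be defined as live CD45⁺CD3⁻NK1.1⁺ singlets after myeloid exclusion, without reference to CD16. Each mouse will contribute one value, 100 × CD16a⁺ NK cells / all NK cells, with the threshold taken from a fluorescence-minus-one control.

Testing will be sequential. Cetuximab must first give lower values than isotype. Only then will we test whether the combination exceeds cetuximab, which would support blockade. Because prior evidence covers one blocker, model and time point, a pilot will set acceptance limits for both differences. An ambiguous result will prompt a PMA assay requiring both retained surface CD16a and reduced soluble CD16a.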